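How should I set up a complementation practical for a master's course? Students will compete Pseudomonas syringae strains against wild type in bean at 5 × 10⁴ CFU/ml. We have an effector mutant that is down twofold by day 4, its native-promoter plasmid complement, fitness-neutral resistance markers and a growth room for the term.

Best answer: Marker costs are the usual concern, but yours are neutral. Notice instead that you know the timing of only one of the two effects you want to show. Schedule both by that one, and anything slower will seem not to happen. Impaired bacteria-bursting enzymes get labelled inactive this way, when recording ends during their lag. Your complemented strain could be the straggler, leaving students convinced that the gene doesn't restore growth.

Plasmid rescue in bean can be absent on day 4, absent or partial on day 7, and apparently complete on day 14. Nobody has established why, and few effectors have been examined, so rehearse with yours. Have the class sample both 1:1 competitions on all three days, at least in triplicate. Tell them beforehand that day 14 decides the matter, as long as the mutant remains attenuated.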